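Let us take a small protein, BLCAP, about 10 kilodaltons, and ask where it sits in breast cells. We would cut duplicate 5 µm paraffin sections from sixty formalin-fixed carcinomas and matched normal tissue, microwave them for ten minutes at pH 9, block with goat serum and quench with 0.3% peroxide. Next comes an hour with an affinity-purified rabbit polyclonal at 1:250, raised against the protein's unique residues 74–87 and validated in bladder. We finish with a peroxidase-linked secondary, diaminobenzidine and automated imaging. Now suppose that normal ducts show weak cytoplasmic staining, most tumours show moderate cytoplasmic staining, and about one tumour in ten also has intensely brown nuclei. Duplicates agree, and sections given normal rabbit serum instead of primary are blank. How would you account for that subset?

We need something that turns nuclei intensely brown in about six of sixty tumours while sparing the rest and the normal ducts. Could it be the detection chemistry? Retrieval at pH 9 can unmask endogenous biotin, but our peroxidase-linked secondary uses no avidin to bind it. Surviving peroxidase or a sticky secondary would also colour the rabbit serum controls, and those are blank.

Could the antibody recognise a breast protein that it never met in bladder? The serum control cannot tell us, and fourteen residues offer roughly one to three epitopes that might be mimicked. However, the sequence is unique and the antibody is affinity-purified and validated in another human epithelium, which shares most of its abundant proteins with breast. An impostor would have to bind well at 1:250, survive washing, and be plentiful in just these nuclei. That is possible, but nothing here favours it over BLCAP.

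Could such a small protein have moved before fixation? Formalin penetrates at roughly a millimetre in the first hour, whereas a free 10 kilodalton protein, about 3 nm across, passes through nuclear pores in seconds to minutes. There is time, then, if it is not membrane-bound. But diffusion only evens out concentrations, giving us moderate staining throughout. Intense nuclei probably require a severalfold enrichment, which means that something retains the protein there. Diaminobenzidine saturates, so we cannot put an exact figure on it.

Our best account is therefore that about a tenth of these carcinomas really accumulate BLCAP in the nucleus, on top of the general cytoplasmic increase. Altered transport or a nuclear binding partner could explain this, although the staining does not say which. An antibody to another epitope would be the natural confirmation, and we would need many more than six cases to link the pattern to subtype or outcome.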